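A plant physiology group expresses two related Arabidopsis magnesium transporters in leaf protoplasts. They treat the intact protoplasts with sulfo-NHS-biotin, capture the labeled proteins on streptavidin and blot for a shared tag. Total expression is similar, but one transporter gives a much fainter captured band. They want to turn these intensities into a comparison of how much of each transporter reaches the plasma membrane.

A molecule is captured only if it is at the surface and an external amine, usually a lysine, reacts. Band intensity B therefore scales with surface abundance S times labeling efficiency e:

B₁/B₂ = (S₁/S₂) × (e₁/e₂).

The bands compare delivery only when efficiencies match. Buried, salt-bridged or membrane-adjacent lysines may push e toward zero. Loading and leakage controls contain no information about e.

So establish e's adequacy for each exact construct. Its predicted structure should show exposed lysines, and a known surface version should label far above an ER-retained one.

Failing that, you need a measurement without e. Fuse mCherry to each C terminus, coexpress a green plasma membrane marker, and take confocal sections of blindly chosen cells, including both controls. With fixed settings and thresholds, calculate each cell's Manders coefficient:

M = marker intensity where both channels exceed threshold / all above-threshold marker intensity.

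Compare means across independent transfections, trusting only large differences. Since overlap cannot prove insertion, confirm by blotting isolated plasma membranes, normalizing to the plant H⁺-ATPase and checking an ER marker and the retained control.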